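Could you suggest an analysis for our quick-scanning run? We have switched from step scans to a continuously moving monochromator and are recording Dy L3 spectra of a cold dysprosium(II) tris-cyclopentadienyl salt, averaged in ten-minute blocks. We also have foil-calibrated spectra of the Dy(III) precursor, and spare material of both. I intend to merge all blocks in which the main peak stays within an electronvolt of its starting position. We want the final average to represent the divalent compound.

Screen the blocks by their second derivatives, looking for the precursor's extra minimum 2–3 eV below the white-line maximum. This feature vanishes in 4f⁹5d¹ Dy(II), whereas the peak shifts so little that fully oxidized material could pass your cutoff.

Measure a 1:1 mixture too, and process everything with the same normalization, grid and light smoothing. Lengthen the blocks until the mixture's weakened minimum is clear at a single block's noise level. Merge only blocks lacking the minimum, stopping if it grows in. This qualitatively supports a predominantly divalent average.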